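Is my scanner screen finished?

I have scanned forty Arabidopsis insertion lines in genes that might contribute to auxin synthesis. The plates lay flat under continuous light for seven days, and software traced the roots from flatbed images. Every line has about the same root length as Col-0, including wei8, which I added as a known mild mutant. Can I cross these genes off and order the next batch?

Best answer: Not yet, because your screen also missed wei8. Flat plates can hide weak auxin deficiency.

Resow with both controls on every plate. Grow the seedlings vertically for three days in darkness, then four in continuous light. Scan for root direction and examine the tips microscopically. Col-0 should grow downward, while wei8 should show poor gravitropism and degenerating meristems, defects usually associated with wei8 tar2.

Evidence for this enhancement comes mainly from one mutant, so check that your controls separate. If they don't, compare orientations and light schedules before trusting any negatives.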